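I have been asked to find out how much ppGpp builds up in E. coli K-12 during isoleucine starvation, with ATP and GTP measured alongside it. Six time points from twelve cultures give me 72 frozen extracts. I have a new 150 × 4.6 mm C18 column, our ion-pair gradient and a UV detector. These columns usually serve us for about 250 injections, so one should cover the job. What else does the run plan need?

I should build in a wash with 50 mM EDTA, pH 8.0, every 20–25 injections. Column lifetime is a poor guide, because ppGpp can split into sharp and flat components by injection 30–50. Integrating only the sharp one would make my later samples read low. Divalent metals are the probable cause, though unproven, and ordinary solvents remove them poorly.

After checking pH tolerance, I will run 20 mL of 5% acetonitrile, 20–30 mL of EDTA, and promptly 30 mL of 5% acetonitrile to prevent precipitation. Then come the usual organic wash and ion-pair reloading until retention settles. The interval and volumes are starting points, so I will record a ppGpp standard's area, width and symmetry now and every ten injections, washing sooner if it deforms.

Washing may still leave my unstarved samples below detection. I will spike extracts at the expected concentrations first. If I cannot quantify those spikes, ppGpp gets a separate strong anion-exchange run, while ATP and GTP stay on C18.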